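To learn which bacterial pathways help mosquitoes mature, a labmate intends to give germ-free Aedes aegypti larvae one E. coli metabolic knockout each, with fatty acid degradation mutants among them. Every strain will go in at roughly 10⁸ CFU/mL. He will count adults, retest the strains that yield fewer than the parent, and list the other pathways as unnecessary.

Heavy inocula can give normal adult numbers from mutants that support larvae poorly at low inocula. This happens with E. coli β-oxidation knockouts, and other pathways need checking. Retesting only his hits would never recover such strains.

He should screen everything low, starting near 10³ CFU/mL, plating to verify the dose and raising it if wild type supports development unreliably. He should keep 10⁸ for comparison, with wild type at both doses and axenic controls, and count bacteria in water and larvae to detect poor growth or colonization. No pathway gets dismissed on high-dose results alone.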